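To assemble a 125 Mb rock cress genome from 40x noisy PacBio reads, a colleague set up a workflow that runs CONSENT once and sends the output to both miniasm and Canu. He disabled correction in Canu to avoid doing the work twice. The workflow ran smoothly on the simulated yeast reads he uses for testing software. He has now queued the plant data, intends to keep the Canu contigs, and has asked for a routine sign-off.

I would stop the Canu job and resubmit it with raw reads and correction enabled. The two correction steps are not interchangeable. On a plant genome of this size, his arrangement can leave NGA50 at tens of kilobases, some ten to thirty times below a full Canu run, with only about two-thirds of the genome assembled. The miniasm branch may look healthy throughout.

The yeast test shows only that the software runs. Small genomes can conceal this incompatibility, and simulated reads can make Canu look better than it will on real ones. He should not pick the winner in advance.

He also needs a branch that runs miniasm on raw reads and then polishes, because even miniasm can lose contiguity after correction. For every branch, he should report base accuracy, total length and length in contigs over 50 kb, plus NGA50 and misassemblies if a close reference exists. Lengths far below 125 Mb signal collapse. Experience with this failure is narrow, so the real plant results should decide what he keeps.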